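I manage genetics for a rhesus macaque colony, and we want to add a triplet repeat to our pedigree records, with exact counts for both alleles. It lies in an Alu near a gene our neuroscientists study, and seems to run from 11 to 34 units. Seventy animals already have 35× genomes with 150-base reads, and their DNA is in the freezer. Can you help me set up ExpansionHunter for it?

For exact records, I would sequence long-read amplicons from all seventy. With 20-base anchors, a 34-unit allele is expected to yield only (35/2) × (150 − 102 − 40)/150 spanning reads, which is about one, before Alu mapping losses. At such a repeat in humans, standard callers can disagree with amplicons for most longer-allele carriers. The rate in macaques is uncertain, but the geometry is the same, and a lost allele may raise no flag.

Let the genomes supply SNP haplotypes. Place long-range PCR primers in unique macaque sequence beyond the Alu, log the band sizes, and obtain some 3,000 nanopore reads across the repeat from each purified product. Fix one basecalling model and one set of TRGT boundaries for the colony. Where a genotype clashes with bands, haplotype or pedigree, check its reads for dropout and stutter. Have a subset sized by capillary before entering counts as exact, since basecalling bias survives any depth.

If you later want ExpansionHunter for newborns, first score its exact matches, missed alleles and signed errors in a few dozen validated animals enriched for long alleles.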